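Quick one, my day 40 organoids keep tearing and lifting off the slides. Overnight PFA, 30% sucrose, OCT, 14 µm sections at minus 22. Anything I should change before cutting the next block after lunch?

Try cutting warmer and thicker, at about minus 18 and 20 µm, since cold blocks tend to shatter. Put the block in the cryostat now to equilibrate, fit a fresh blade and cut slowly.

For the lifting, use fresh Superfrost Plus slides and dry the sections for at least an hour at room temperature before staining or freezing. Wash gently with the slides flat, and skip boiling retrieval if your antibodies allow.

Check a few trial sections. If only the centre drops out, suspect a necrotic core and use more peripheral levels. Holes throughout suggest ice damage, so next time let the organoids sink fully in sucrose and freeze faster. If tissue separates from the OCT, blot off the sucrose and soak future samples in OCT for 30 minutes before freezing.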